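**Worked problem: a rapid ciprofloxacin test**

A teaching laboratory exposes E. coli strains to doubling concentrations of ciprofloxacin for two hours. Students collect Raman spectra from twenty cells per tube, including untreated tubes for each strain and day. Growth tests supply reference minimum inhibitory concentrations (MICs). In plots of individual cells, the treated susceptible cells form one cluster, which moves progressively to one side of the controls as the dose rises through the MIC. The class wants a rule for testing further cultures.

Averaging the spectra and fitting a linear classifier is appropriate here.

Averages mislead when some cells move one way along a spectral signature and others move the opposite way, as can happen near the MIC with gentamicin or amoxicillin. The shifts then cancel, and a flat boundary cannot separate both groups from the unchanged cells between them. Such data call for nonlinear classification of individual cells followed by a vote. In this class's plots, however, the cells travel together in one direction, including around the MIC. Their mean preserves the response and reduces noise.

Begin by removing the background and normalising each spectrum over 650–1750 cm⁻¹. For each tube, calculate D = mean(treated) − mean(controls), using controls from the same strain and day. Obtain untreated examples by taking differences between independent sets of control cells, preferably of the same size as the treated sets. Subtracting a control mean from itself would give exactly zero and conceal the noise.

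Next, label these untreated differences "no effect", and label differences from susceptible strains at inhibitory doses "effect". Fit a linear support vector machine, choosing its cost within the training folds. The resulting rule calls an effect when w·D + b is positive, where w and b are the fitted weights and intercept.

Apply the rule to each concentration of a new culture. The dose at which the call changes to "effect" estimates the MIC. Report susceptibility if there is an effect at the susceptible breakpoint, and resistance if there is none at the resistant breakpoint.

Finally, test on whole days and, if possible, strains excluded from training. Compare the calls with the growth results, and check that resistant strains show no effect below their MICs. Inspect the individual cells again before extending the exercise to another drug.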